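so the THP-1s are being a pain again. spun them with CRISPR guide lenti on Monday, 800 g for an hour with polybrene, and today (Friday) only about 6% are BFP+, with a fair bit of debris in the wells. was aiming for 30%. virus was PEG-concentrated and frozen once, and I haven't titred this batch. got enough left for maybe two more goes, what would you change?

My best bet is too little active virus, with polybrene toxicity adding the debris. I'd titre before spending either go, since getting from 6% to 30% takes about six times the effective dose.

1. The batch may be weak, as PEG recovery varies and freezing costs some titre. Use a small amount for a dilution series on 293Ts and THP-1s, and read BFP at 72 to 96 hours. Poor results on both mean remaking it, while good 293T results point to the THP-1 conditions.
2. Polybrene can be hard on THP-1s, especially overnight. Drop to 4 µg/ml and wash it out after 4 to 6 hours, or try LentiBOOST or 5 to 8 µg/ml protamine sulfate. Include a spun, polybrene-only well, because debris there implicates the procedure.
3. The prep itself may be toxic or carrying precipitate. If debris rises with virus dose, clear the thawed stock with a brief low-speed spin, or load it onto RetroNectin and wash before adding cells.
4. The cells may have been too dense. Use a culture at 0.3 to 0.6 million/ml and over 90% viability, and check for mycoplasma if they're repeatedly difficult.

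For the pilot, put 100,000 cells in 250 µl per 48-well plate well, and spin at 800 to 1,000 g for 90 minutes at 32°C. Compare reduced polybrene with one alternative across three virus doses, then scale up the winner. Read with a viability dye and an untransduced control, since dying THP-1s autofluoresce in the BFP channel.

If the cells already express Cas9, try a non-targeting guide too, as hitting an essential gene could explain both the deaths and the low BFP.

Keep Monday's cells going. For a single guide, sorting or selecting that 6% may be all you need, though a library needs enough coverage. If virus is limiting, put what's left on fewer cells and expand them.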